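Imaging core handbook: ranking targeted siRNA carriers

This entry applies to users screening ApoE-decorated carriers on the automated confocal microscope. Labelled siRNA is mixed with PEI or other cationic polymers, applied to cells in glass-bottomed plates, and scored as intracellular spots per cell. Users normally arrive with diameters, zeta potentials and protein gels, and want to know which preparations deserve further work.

1. Omit any polysorbate 80 precoat. Although standard for solid particles, it can eliminate polyplex uptake.
2. Assemble polyplexes for 30 minutes in 10 mM HEPES, pH 7.2, then allow ApoE (initially 12.5 µg/mL) one hour at room temperature to adsorb.
3. Rank by internalized signal and knockdown against uncoated controls, because inactive preparations can show normal size and charge and bind extra ApoE.
4. Include a hydrophobic polymer, since PEI retains little ApoE and improves only slightly. Few polymers have been examined, so verify each one.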